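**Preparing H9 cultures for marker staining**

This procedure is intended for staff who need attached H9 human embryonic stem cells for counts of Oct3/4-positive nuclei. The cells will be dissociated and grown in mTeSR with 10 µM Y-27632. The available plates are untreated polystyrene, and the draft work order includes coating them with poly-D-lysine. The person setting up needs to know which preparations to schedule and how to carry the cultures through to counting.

Coat the plates as planned. Coating can be omitted when human ES cells are seeded sparsely in fibroblast-conditioned medium with continuous Y-27632, because they then attach to untreated plastic and grow mostly as separate cells. That is established for H1, and bench experience with H9 agrees. This procedure uses mTeSR, in which the experience is that cells fail to attach to untreated plastic even with inhibitor. The customary coating step is therefore correct.

1. Cover each well with sterile poly-D-lysine solution, using the supplier's concentration and incubation time. The whole growth area needs a surface to which the cells can attach.

2. Remove the solution, rinse thoroughly with sterile water and let the wells dry in the cabinet. Free poly-D-lysine can harm cells.

3. Prepare mTeSR containing 10 µM Y-27632. Having it ready shortens the time that dissociated cells spend without inhibitor.

4. Dissociate a healthy culture with trypsin-EDTA, stop the enzyme with a trypsin inhibitor, then pellet, resuspend and count the cells. An accurate count makes wells comparable.

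5. Seed about 10,000 cells/cm² and distribute them evenly. Crowded patches form clusters whose nuclei are harder to count.

6. Feed daily with the same medium, including the inhibitor. This protocol relies on continuous exposure. Allow for somewhat slower growth and more clustering than in conditioned medium on bare plastic.

7. Passage continuing cultures onto freshly coated plates every 3–4 days, before they become crowded. Monitor karyotype if they are kept long term, since chromosomal stability in this system has not been demonstrated.

8. Fix and permeabilize the assay wells, then stain for Oct3/4 and DNA. The DNA stain supplies the total number of nuclei. Count several fields per well and report Oct3/4-positive nuclei as a fraction of that total.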